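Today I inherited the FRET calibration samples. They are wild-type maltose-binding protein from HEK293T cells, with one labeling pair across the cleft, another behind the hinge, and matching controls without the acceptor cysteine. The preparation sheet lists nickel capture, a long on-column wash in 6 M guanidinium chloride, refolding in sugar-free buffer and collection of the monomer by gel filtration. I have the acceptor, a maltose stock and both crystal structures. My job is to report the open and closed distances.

The natural first move is to treat plain buffer as open and saturating maltose as closed, and here I think that is right. I would hesitate if this protein had stayed folded throughout purification. A wild-type pocket can apparently carry a mammalian host ligand through washing and ion exchange, leaving both samples closed. That is when I would introduce W340A and use 10 mM maltose.

These samples, however, were washed while unfolded in guanidinium chloride. There was no pocket to hold a ligand, and the refolding buffer supplied no sugar. I have no reason to rebuild the constructs, so I will run the ordinary calibration.

First, I will titrate the labeled protein. The wild-type Kd should be near 2 µM, and occupancy = [L]/(Kd + [L]) puts 200 µM maltose at 99%. That will be my closed condition, provided the curve has leveled off.

Next, I will read donor fluorescence with and without acceptor for both pairs, in buffer and in maltose. The cysteine-free controls get identical treatment. Writing Q for fluorescence with acceptor divided by fluorescence without it, my efficiency is E = 1 − Q(sample)/Q(control).

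Then I will check that maltose raises the cleft pair's efficiency and lowers the hinge pair's by roughly what the structures predict. I would do this for any standard, and it also tells me whether this batch refolded into working protein. With that confirmed, I will assign buffer to the open structure and maltose to the closed one.

Last, I will calculate r = R₀(1/E − 1)^(1/6) and compare it with the β-carbon distances, allowing a few ångströms. If the changes look slightly small, I will average the efficiency equation over a Gaussian distance distribution and solve for the mean. I will assume a full width at half maximum of 8 Å and report how the answer varies over 6–9 Å.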